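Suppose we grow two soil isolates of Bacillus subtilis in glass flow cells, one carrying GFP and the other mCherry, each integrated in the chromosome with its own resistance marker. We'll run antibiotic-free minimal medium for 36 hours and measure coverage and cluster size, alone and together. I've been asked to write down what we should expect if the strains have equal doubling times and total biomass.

Most people would ask about losing the labels without selection, but chromosomal integration makes that unlikely over 36 hours.

I'm less comfortable that each background gets its own insert and is never seen with any other. An observation made that way reflects the background, the addition and whatever passes between them, with no means of telling which. If I see red clusters on a green carpet, I'll be tempted to say that these isolates divide up the surface, when an insert might have produced the clusters. If both cluster, I might overlook that one is naturally a carpet.

Equal doubling times and biomass don't favor any of these pictures, because the same amount of material can be spread out or piled up. In Streptococcus mutans, an mCherry construct can make one clinical isolate aggregate while another keeps its architecture. The evidence is qualitative, and the cause could lie in the protein or elsewhere in the construct. For Bacillus, that gives me something to test, but no forecast.

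I'll write that the architecture can't yet be predicted, and request each isolate with each reporter. We'll run those four and the two unmarked parents in separate channels, three times independently, and take five stacks from each with a common, spectrally distinct counterstain. A usable strain should match its parent's coverage, thickness and cluster size within the variation between runs. Only those get mixed. If all four qualify, we'll grow both reciprocal mixtures, and I'd expect a real pattern to stay with the isolate when the colors are exchanged.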